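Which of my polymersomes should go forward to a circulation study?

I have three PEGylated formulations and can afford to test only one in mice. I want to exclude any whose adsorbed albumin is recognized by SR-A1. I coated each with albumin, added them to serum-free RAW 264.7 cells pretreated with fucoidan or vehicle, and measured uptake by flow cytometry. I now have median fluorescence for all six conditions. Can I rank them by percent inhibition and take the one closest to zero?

Not yet, because the one closest to zero could still be recognized. In serum-free RAW 264.7 cells, saturating fucoidan can increase uptake of protein-free PEGylated polymersomes across different surface chemistries. The cause is unknown. On a coated particle, that increase can cancel receptor blockade, so you need to know what fucoidan does to each formulation without albumin.

1. Run every formulation bare and coated, each with fucoidan and vehicle, in independent biological replicates. Wash the cells and keep them serum-free so that bare particles stay bare.
2. Titrate fucoidan on both forms up to saturation, since a low dose can miss inhibition. At around 2.5 mg/mL for 30 minutes, followed by two hours of uptake, expect the bare signal to rise.
3. Subtract the matching cell-only background. Within each replicate, calculate R = median fluorescence with fucoidan / median fluorescence with vehicle.
4. Test the interaction between coating and fucoidan on log fluorescence. R(coated)/R(bare) is a useful summary, but it assumes equal enhancement and is not a validated measure of receptor-mediated uptake.
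5. Read each pair together. A bare rise with a coated fall supports recognition of albumin. A bare rise with a flat coated response may conceal blockade. Similar rises give no evidence of recognition, and that is the pattern to shortlist.
6. Check viability and surface SR-A1 at your working dose, and confirm receptor identity by knockdown or a blocking antibody.
7. Measure albumin folding by circular dichroism, since polarity is an unreliable guide. Measure zeta potential too, because protein can raise uptake of anionic particles by shielding their charge.

Evidence for the enhancement is limited to one cell line and one polymer family, and it may not hold in serum. There is no general correction factor to apply to your existing six conditions, so run all twelve together before choosing.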